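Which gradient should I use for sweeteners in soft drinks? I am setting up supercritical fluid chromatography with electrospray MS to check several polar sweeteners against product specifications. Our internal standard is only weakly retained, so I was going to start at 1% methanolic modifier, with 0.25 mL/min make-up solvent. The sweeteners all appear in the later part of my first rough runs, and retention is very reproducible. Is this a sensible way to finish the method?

I would start just below the modifier level your first sweetener needs. With a 1% start, your standard reaches the source in nearly neat CO2, where the spray may pulse despite the make-up solvent. Reproducible retention tells you that the chromatography repeats, but the areas can still jump around.

That matters because the standard is the denominator of every result. With independent errors, relative standard deviations follow RSD(ratio) ≈ √(RSD(sweetener)² + RSD(standard)²). A standard three times as noisy as the sweetener makes the ratio slightly more than three times as noisy too.

Here is how to set it up.

1. Scout up to 50% modifier. A hybrid-silica diol column at 40 °C with 20 mM ammonium formate in methanol is a reasonable first try. Make sure you see all your targets, as these conditions can miss some organic acids and amino acids.
2. Work out the modifier level at the first sweetener's elution. Allow for the gradient delay, since the pump programme runs ahead of what the column receives.
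3. Begin a few points lower. If that peak needs 22%, try 18%. You will save run time as well.
4. Inject a spiked drink about six times with that start and six with your lower one. Compare RSDs for the standard alone, each sweetener alone and each ratio. If only early peaks scatter, suspect pulsing, all the more if their UV areas hold steady.
5. Check that the first sweeteners are still resolved and the standard is clear of the solvent front. If it is not clear, or the ratios scatter more than the raw sweetener areas, pick a standard that elutes among the sweeteners. Use an isotope-labelled version of anything the drinks might contain.

Do not skip the replicates, because the benefit is not well established and your column or interface may be unaffected. Also, this advice would not apply if you added analytes that only separate at low modifier levels.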